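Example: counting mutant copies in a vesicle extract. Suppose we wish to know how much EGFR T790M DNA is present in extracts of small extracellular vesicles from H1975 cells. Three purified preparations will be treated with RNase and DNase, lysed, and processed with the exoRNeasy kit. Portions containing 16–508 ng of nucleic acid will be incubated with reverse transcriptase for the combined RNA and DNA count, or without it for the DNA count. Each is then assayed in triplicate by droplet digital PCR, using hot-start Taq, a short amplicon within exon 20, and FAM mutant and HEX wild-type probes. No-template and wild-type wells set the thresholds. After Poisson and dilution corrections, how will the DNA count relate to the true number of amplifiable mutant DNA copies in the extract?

If the DNA count were wrong despite clean controls, one unseen cause could be mutant RNA. An amplicon within exon 20 has the same sequence in transcript and gene, and neither no-template nor wild-type wells test for this. However, probe binding alone cannot make a positive droplet. The RNA must first be copied into DNA, and Taq does this very inefficiently under ordinary PCR conditions, while hot-start heating in magnesium also damages RNA. As a rough illustration, conversion of one transcript in a thousand would require a hundredfold excess of target RNA to add 10%. The reverse-transcribed portion would expose such an excess, in which case RNase treatment of the extract would check it. Substantial inflation is unlikely.

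Another possibility is droplet saturation. If all 508 ng were genomic DNA in one well, it would supply roughly 150,000 haploid genomes and approach the counting limit. This kit mainly recovers RNA, however, so occupancy should be much lower, and the input series would reveal any loss of proportionality.

Further back, phenol separation can discard much of the vesicles' DNA without affecting any PCR control. That matters for estimating the original vesicle content, but it precedes the extract whose copies are being counted.

The corrected count without reverse transcriptase should therefore approximately equal the true number of amplifiable mutant DNA copies in the extract, within sampling and droplet-volume error. Copies per well should scale with input, with the poorest precision in the smallest portions.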